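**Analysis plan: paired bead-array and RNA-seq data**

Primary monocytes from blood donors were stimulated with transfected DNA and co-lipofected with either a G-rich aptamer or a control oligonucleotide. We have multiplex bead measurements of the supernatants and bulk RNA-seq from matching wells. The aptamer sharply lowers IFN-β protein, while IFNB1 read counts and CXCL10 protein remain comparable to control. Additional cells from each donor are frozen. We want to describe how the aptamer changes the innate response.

We will measure translation before calling this effect specific to interferon. RNA-seq reports transcript abundance, and the CXCL10 bead signal can stay normal because that transcript can escape a global translational shutdown.

Using thawed cells, we will repeat the treatment alongside untreated cells and an equal-mass control with terminal guanines changed to thymines, measuring viability throughout. At about eight hours, we will add 100 µg/ml cycloheximide and resolve cytosolic lysates on 10–50% sucrose gradients. Loss of polysomes in the 254 nm trace will indicate shutdown.

Four fractions will each receive equal foreign RNA before extraction and RT-qPCR. A transcript's share in a fraction is 2^(Ct_spike − Ct_target) divided by its sum over all fractions. Lighter IFNB1 with heavier CXCL10 will indicate escape.

If cells are scarce, a ten-minute pulse of 1 µg/ml puromycin at six hours, immunoblotted and normalized to total protein, will test global translation only. Direct evidence for shutdown comes from THP-1 cells, so donor cells need this confirmation. Normal translation would redirect us to secretion, stability and assay interference.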